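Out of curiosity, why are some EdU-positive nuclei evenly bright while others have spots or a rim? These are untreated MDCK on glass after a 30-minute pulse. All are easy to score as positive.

You're seeing cells at different stages of S phase. The genome replicates in a fairly fixed order, and regions that replicate together tend to occupy similar parts of the nucleus. Thirty minutes is a small slice of an S phase lasting several hours, so each nucleus shows only what it was copying at the time.

- Evenly bright or finely grainy nuclei are in early S. They are copying open, gene-rich chromatin at hundreds to thousands of small sites, which blur together at ordinary resolution. The nucleoli often stand out as dark holes.
- Nuclei with a rim are in mid S. Replication has moved to the more compact chromatin along the nuclear lamina, and you'll often see rings around the nucleoli too.
- Nuclei with a few large spots are in late S. They are finishing dense blocks of heterochromatin, including repeats around the centromeres.

A mixture is just what an untreated, unsynchronised culture should give. The early pattern is usually the commonest, and some nuclei will look intermediate because the stages run into one another. They all count as positive, so your staining and scoring can stay as they are.

If you'd like to see the progression for yourself, take a short z-stack at 60x or so, ideally on a confocal. Rims are clearest through the middle of the nucleus, and the even nuclei should turn grainy, provided the exposure isn't saturated. With a DAPI or Hoechst counterstain, you can also compare integrated DNA intensity per nucleus. On average, the even ones should sit just above the G1 value, the spotted ones should approach twice that, and the rimmed ones should fall between.

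For a good picture of the patterns, try a 10-minute pulse on a subconfluent coverslip and fix straight away. The nuclei are flatter, more cells are cycling, and the shorter pulse tends to give crisper foci.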